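Where should the line between positive and negative be drawn? In older mouse marrow cultures, mast cells bind antibodies indiscriminately. A cytometry boundary set by leaving the antibodies out lies too low, and these cells are assigned to the wrong lineages. Any threshold drawn without the reagent risks admitting its nonspecific effects as positives.

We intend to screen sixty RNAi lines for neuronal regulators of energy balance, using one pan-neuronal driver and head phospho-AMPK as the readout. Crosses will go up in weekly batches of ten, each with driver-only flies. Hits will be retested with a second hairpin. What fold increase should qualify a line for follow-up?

This cutoff too would rest on a reagent-free baseline, so effects common to all the reagents could clear it. Hairpins stand in for antibodies, and driver-only flies for the omission tube. Many irrelevant genes could be called hits.

Neuronal expression of even a targetless hairpin can push head phospho-AMPK up two- to threefold, probably via the RNAi machinery. Retesting with another hairpin can repeat this, and undriven flies cannot expose it. Cytometrists can suppress their background with heparin, but ours must be measured.

1. In every batch, drive a GFP hairpin matched to the library's vector, site and background.
2. Include two or three driven hairpins with no expected AMPK connection.
3. Divide each candidate's normalized signal by the GFP-hairpin signal on the same gel.
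4. Set the cutoff clearly above the spread of these controls, and confirm hits with mutants or tissue-specific CRISPR.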